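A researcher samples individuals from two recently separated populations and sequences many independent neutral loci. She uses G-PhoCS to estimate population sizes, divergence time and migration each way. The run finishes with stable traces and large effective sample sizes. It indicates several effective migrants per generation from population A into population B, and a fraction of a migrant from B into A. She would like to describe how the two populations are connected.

**1. One estimate is above one migrant per generation. Why does that detail matter most?**

It places the analysis in a range where G-PhoCS runs on identical data can disagree about both how much migration occurred and which way it went. The likely cause is that the populations behave almost as one, leaving several migration histories hard to distinguish. A chain may sample just one of them smoothly, so its diagnostics cannot establish that A is the source. Either rate might be inflated, the lower estimate is also in doubt, and there is no accepted factor for correcting them.

**2. What work should she do next?**

First, she should obtain a minimum of three independent chains from different seeds. Second, she should compute Nm(A to B) = M(A to B) × θ(B) / 4 within each, where M is the mutation-scaled migration rate and θ(B) is B's mutation-scaled size. Swapping the letters gives the reverse flow. Third, she should compare amounts and directions, without combining chains that contradict each other.

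Before making any directional claim, she must also simulate sequences that mirror her population sizes, divergence time and sampling. Unidirectional and symmetric scenarios at Nm values of 0.01, 0.1, 1, 2 and 10 should each be analysed repeatedly with her own settings. She is checking that real direction is detected and that symmetry is not mistaken for asymmetry. Evidence for the boundary near 1 is limited, and her dataset may behave differently.

**3. How should she present the outcome?**

She should display all runs and cross-check the high exchange, for instance with FST or a site-frequency-spectrum model. The largest Nm can serve as a summary if labelled as a maximum, since it tends to overstate. Without support from both replicates and simulations, she should conclude only that estimated gene flow was high enough to limit neutral differentiation, leaving its exact amount and direction open.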